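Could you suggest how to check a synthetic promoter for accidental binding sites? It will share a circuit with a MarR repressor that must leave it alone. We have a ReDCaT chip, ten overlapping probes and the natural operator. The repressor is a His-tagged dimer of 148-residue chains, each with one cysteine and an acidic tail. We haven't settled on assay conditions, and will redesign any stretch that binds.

Your decision equates added mass with recognition, yet your protein has a way of fastening to other copies of itself. Assemblies made like that can give large signals on sequences that the ordinary protein would barely register.

In your case the fastening would be a disulfide between dimers. The resulting false positives could have you rebuilding a perfectly good promoter, and the natural operator would still score positive, so it might offer no warning unless you compared its response with the maximum expected for one dimer.

Although the evidence is narrow, one cysteine per chain can suffice for an oxidized MarR repressor to light up an entire probe set, probably by forming multimers. Its true sites then show only under reducing conditions.

From the outset, run and dilute in 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT. Test 10, 100 and 1,000 nM, with the operator and an unrelated probe alongside. Should everything bind, pre-reduce the protein and repeat with nothing else changed, before you weaken binding with dilution, salt or competitor or redesign any DNA.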